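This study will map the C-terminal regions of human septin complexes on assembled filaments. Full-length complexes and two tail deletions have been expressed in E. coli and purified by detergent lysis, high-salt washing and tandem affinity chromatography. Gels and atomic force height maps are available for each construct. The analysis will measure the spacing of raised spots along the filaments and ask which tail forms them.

Deleting a tail also removes its cargo, and bacterial lipid retained through purification could produce periodic spots. Spot loss alone will therefore not identify a domain. Because evidence for septin lipid carryover is indirect, we will test every construct chemically.

Chloroform and methanol extracts of each batch and a buffer blank will undergo mass spectrometry for phospholipids and detergent, with spiked controls establishing sensitivity. We will favor protein if assays are negative and volumes are fixed and tail-sized. Pending chemistry, fusing, tail-dependent spots will be called putative co-purified lipid clusters.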